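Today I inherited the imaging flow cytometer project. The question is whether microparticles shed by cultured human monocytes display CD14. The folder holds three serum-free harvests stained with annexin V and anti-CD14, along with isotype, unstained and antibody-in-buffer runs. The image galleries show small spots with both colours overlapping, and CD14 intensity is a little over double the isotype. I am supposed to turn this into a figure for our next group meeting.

The pictures tell me that antibody is sitting on particles, but they cannot tell me why. An antibody can adhere to a microparticle with none of its antigen, and that would produce the same overlapping spot. The isotype might simply adhere less, and the buffer run offers no membrane at all. Three agreeing harvests could share one background. What I lack is this antibody on particles from cells without CD14.

I will start by growing a T cell line and a B cell line and confirming that both are CD14-negative. I need several independent particle preparations from each, made alongside fresh monocyte particles with identical serum-free medium, spins and handling. Platelet microparticles stained for CD41 will be my positive control.

Next I will filter and titrate the anti-CD14 and stain equal particle amounts from one master mix, which fixes clone, fluorochrome and concentration. Laser power, magnification and analysis masks must also match, and I will keep the antibody-only tube.

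I will analyse annexin V-positive and annexin V-negative objects separately. An aliquot treated with 0.05% Triton will help me tell vesicles from protein complexes, although vesicles will dissolve whether or not their staining was specific.

The number for the figure is CD14-channel intensity on monocyte particles minus that on negative particles stained with the same antibody. I will plot every negative preparation so that the spread is visible, and call CD14 detected only if the difference consistently exceeds that spread. A marginal difference goes to immunogold electron microscopy.

If the lymphoid particles light up just as much, my caption will say that no specific staining was detected. I cannot say that CD14 is absent, since dim vesicles may escape the camera and activated cells may shed something different. The microparticle evidence behind this precaution is narrow, so I will measure background afresh for any other antibody. I also cannot carry this baseline over to plasma, where the particles have mixed origins.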